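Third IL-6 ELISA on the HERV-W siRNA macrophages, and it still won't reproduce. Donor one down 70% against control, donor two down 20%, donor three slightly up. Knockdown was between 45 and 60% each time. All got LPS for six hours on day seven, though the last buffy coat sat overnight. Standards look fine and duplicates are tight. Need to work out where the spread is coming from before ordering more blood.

My best bet is donor and cell preparation differences, with a partial knockdown too weak to show consistently through them. The overnight buffy coat is the first suspect for donor three, since a delay can change monocyte recovery and LPS responsiveness, but it doesn't explain 70% versus 20% in the other two. Good standards and tight duplicates make the ELISA an unlikely source, provided the samples were within the curve. With three donors, there may also be no consistent effect.

Before ordering blood, I'll compare raw IL-6 concentrations in each donor's control wells. A weak response in donor three would point to the preparation, while very high values in donors two and three would suggest the LPS dose is swamping a modest effect. I'll rerun any samples near the top of the curve at two dilutions, with all donors on one plate. Next I'll check whatever cell counts or RNA yields I have, because uneven cell loss after transfection could produce this spread, and ELISA duplicates wouldn't reveal it.

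The leftover cDNA can go on one plate for IL6, TNF and IFIT1. If IL6 mRNA is unchanged where protein fell, cell number becomes more likely. If IFIT1 differs between siRNAs, especially in any unstimulated wells, the transfection may be priming the cells, and I'll need less siRNA or a different control.

For the next round, I'll process all blood within the same window, ideally eight hours, and keep to single lots of serum, M-CSF and LPS. I'll replate equal numbers before transfection and use triplicate culture wells, with mock, non-targeting and two independent HERV-W siRNAs. A pilot at 1, 10 and 100 ng/mL LPS should find a submaximal dose, and freezing monocytes will let me run donors together.

I'll aim for at least 70% knockdown, then test about six donors, analysing paired log concentrations. If the direction still varies, I'll conclude that HERV-W knockdown has no consistent effect on IL-6 under these conditions.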